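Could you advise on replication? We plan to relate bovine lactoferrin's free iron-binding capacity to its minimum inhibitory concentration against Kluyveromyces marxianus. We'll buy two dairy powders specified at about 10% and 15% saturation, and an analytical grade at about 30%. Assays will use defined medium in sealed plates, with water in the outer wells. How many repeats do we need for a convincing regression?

Evaporation is what most people would query, but your seals and water border deal with it. I am more concerned that every point on your horizontal axis is a separate product. Anything else that manufacture changes will travel with your predictor, and repeats will only make the confounded slope more precise. Virologists face this when stocks of equal infectious dose grow unequally, probably because one contains defective particles that titration misses.

Your powders may contain more protein fragments as well as less iron. If so, the slope will exaggerate the importance of empty sites. Capacity is a poor guide to potency across products: pure, intact lactoferrin can remain roughly 16-fold weaker than fragment-rich powder even after being stripped to lower saturation. Fragments are the likely explanation, though an unproven one.

Before adding repeats, split every product three ways. Leave one portion alone, dialyse one against pH 3 citrate and then water for a day each, and load one with ferric nitrilotriacetate at two irons per protein before dialysing. Remeasure protein, and determine iron by ICP-MS. Check fragments directly by SDS-PAGE at 2 and 100 μg per lane, since activity that outlasts dialysis and yields to iron may still depend on them. Then pilot all nine preparations together on three days, and analyse source and iron status as separate factors.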